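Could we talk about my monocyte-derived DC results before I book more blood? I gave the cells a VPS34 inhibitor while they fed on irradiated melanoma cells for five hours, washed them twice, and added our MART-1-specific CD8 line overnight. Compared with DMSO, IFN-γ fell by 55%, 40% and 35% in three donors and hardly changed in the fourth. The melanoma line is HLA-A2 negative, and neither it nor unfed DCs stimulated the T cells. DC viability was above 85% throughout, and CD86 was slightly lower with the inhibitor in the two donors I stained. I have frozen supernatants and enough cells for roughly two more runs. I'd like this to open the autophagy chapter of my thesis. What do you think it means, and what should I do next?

This looks like a promising result. Your controls support true cross-presentation, and the inhibitor reduced the response in three of four donors. One flat donor is unsurprising and belongs in the figure. You cannot yet attribute the effect to autophagy, though, because VPS34 also controls endosomal traffic and phagosome maturation.

My best bet is altered handling of the ingested cells, followed by reduced uptake, generally weaker stimulation and drug carryover. I would proceed in this order:

1. Before booking blood, check whether the flat donor's IFN-γ was near the assay's floor or ceiling, and rerun diluted supernatant if it was saturated. Save the rest, since more cytokines are unlikely to settle the mechanism.
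2. Use the first run to repeat the experiment alongside treated and control DCs loaded with MART-1 peptide, from about 0.1 nM to 1 μM. Overlapping curves would place the defect in antigen uptake or processing. Also add treated, unfed DCs to a control coculture, where suppression would suggest carryover.
3. In that same run, measure uptake of dye-labelled melanoma cells, with a 4°C control for surface binding. Stain for HLA-A2, CD86 and CD83, as two slight CD86 shifts are only a hint.
4. If peptide responses and uptake hold up, use the second run to compare a structurally different VPS34 inhibitor, such as SAR405 or VPS34-IN1 at around 1 μM, with a ULK1 inhibitor. Suppression by both would favour canonical autophagy, while VPS34 sensitivity alone would suggest LC3-associated phagocytosis or endosomal trafficking. Check LC3-II with and without bafilomycin if cells allow. If peptide responses fall instead, spend this run on lower doses and DCs lightly fixed after feeding.

Plot each donor's paired raw values and analyse log-transformed data with donor as the replicate. I would open the chapter with the finding that VPS34 inhibition during antigen uptake reduces CD8 responses to cell-associated MART-1 in most donors tested, then book more blood once the first run shows which comparison needs replicating.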